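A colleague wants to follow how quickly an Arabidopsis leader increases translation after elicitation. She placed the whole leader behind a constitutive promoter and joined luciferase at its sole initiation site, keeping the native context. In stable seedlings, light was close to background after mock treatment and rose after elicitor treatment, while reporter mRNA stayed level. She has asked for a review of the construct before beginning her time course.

Keep the construct and run the time course. Junction redesign matters when a leader switches between two nearby starts, because resting ribosomes can miss the first and translate the reporter from the second. In that case, a strong first Kozak context and roughly 15 nucleotides of spacer should be tried together with a frameshift.

Her leader has a single initiation site, which already belongs to luciferase, so that source of leak is absent. The native fusion suits her question. She should collect matched mock and mRNA samples at each time point.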